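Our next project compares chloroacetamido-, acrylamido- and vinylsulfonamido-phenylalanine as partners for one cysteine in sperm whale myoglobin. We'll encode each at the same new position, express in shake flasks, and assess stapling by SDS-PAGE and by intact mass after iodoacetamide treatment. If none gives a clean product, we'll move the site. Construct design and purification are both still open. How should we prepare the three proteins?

Two of those staples form without a mass change, which would ordinarily be the worry, but your iodoacetamide step will expose unreacted cysteine as a 57 Da gain. The weaker point is the rule that three failures condemn the site. Related reactive compounds sent through one workup can all suffer from that workup, so their agreement needn't say anything about the design they share.

There is just such a workup for myoglobin. His tagging followed by nickel purification gives variable dimers and oligomers with all three of your electrophiles, at sites that yield mostly monomer without it. This rests on few sites and has no established explanation. Still, if you picked that familiar method, three messy lanes could persuade you to leave a good position.

Make all three proteins untagged from the outset and purify them by cation exchange. Use 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, for lysis and for loading SP Sepharose, then raise the NaCl linearly to 500 mM over an hour at 1 mL/min. Screen the fractions for truncated products, and concentrate the good ones with a 10 kDa filter. Some dimer can persist even by this route, and Superdex 75 will separate it afterwards. Before you run the gel, add iodoacetamide or decide anything about the site, give each protein a night near pH 8.5 so that unfinished staples have a chance to close.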